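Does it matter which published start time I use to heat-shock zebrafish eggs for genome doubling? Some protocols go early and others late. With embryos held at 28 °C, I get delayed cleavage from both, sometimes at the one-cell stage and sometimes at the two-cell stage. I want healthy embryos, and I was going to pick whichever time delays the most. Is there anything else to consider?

Try starting between them, at 18 minutes, with two minutes at 42 °C. Both published times can double the genome, but expect around two thirds of even cleanly stalled embryos to be abnormal or dead a day later. Tolerance follows the stage you heat. It is poor while the pronuclei approach each other, best for about two minutes as fusion ends, and poor again as mitosis begins.

Your embryos may run slightly fast or slow. Fix unheated ones every two minutes from 10 to 30 minutes, and stain DNA, α-tubulin and γ-tubulin to find the end of fusion. Then shock siblings from several clutches in two-minute increments around it, including your current times. Wider spacing can jump over the peak.

Keep clean stalls of either kind, because both can develop well. Judge each time by next-day appearance and, for gynogenetic diploids, swim bladders at five to seven days. Verify ploidy with chromosome spreads.

The advantage rests on little data and may not mean more larvae per egg, so also count healthy larvae against all eggs treated.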